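When a signal depends on an activity plus something else, real positives that lack the something else are missed.

Bystander damage by RNA-cutting Cas13d enzymes is sometimes judged by the breakage of ribosomal RNA. An enzyme can disrupt many genes without breaking that RNA, possibly through different substrate preferences. Loss of an untargeted reporter is a better guide.

Gene amplification in bacteria is often judged by the brightening of a fluorescent marker next door. A duplication can stop short of the marker, leaving an amplified clone no brighter. Counting copies of the gene itself reveals it.

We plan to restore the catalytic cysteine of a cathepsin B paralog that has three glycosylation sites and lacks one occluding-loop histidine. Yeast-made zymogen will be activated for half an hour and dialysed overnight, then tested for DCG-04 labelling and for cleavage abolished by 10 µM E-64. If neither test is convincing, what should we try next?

Both tests ask for ligand recognition on top of catalysis, so they could fail together on a working enzyme.

- **Wanted:** bystander damage, extra gene copies, and here proteolysis.
- **Also required:** attack on ribosomal RNA, inclusion of the marker, and here binding of E-64 or its derivative probe.
- **Mistaken conclusion:** a clean enzyme, a single copy, and here a repair that needs more mutations.

A revived paralog can fail both tests and still cut substrates. Unlike the parallels, it may also consume itself, so retesting the dialysed sample could miss it again. This behaviour is known from one paralog, and its inhibitor resistance is unexplained.

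Start again with fresh mutant and parent zymogens. Treat both with pepsin beads at pH 4 and room temperature, sampling heavily in the first five minutes. Stop with 10 µM pepstatin A, spin, and assay about 70 nM enzyme straight away with 25 µM Z-Phe-Arg-AMC and 2 mM DTT, scanning around pH 6. Whatever E-64 does, accept rescue if cleavage reproducibly grows with processing and concentration while the parent and a pepsin-only mock show none.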